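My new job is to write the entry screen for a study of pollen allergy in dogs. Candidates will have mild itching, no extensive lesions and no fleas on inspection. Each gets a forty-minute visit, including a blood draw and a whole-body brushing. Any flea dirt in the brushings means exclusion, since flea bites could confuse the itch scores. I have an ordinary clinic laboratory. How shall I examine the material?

An exclusion rule like this depends on finding the very smallest amount, mixed in with everything else that falls off the subject. My instinct is to magnify, but magnification enlarges the distractions too. Letting a trace spread into a coloured spot probably makes it easier to notice than leaving it whole.

Flea droppings are largely blood, which spreads in water and stays put in oil. If I relied on oil mounts, I'd risk enrolling dogs with one or two overlooked droppings, then blaming their itch on pollen.

I couldn't have settled the choice by argument, but wet paper is known to give more positives than microscopy on dog brushings, chiefly at trace levels. It misses a few itself, so the screen will use both. I'll remove the hair and make two equal dry piles, even when the sample looks clean. The first gets three drops of water on white blotting paper and ten minutes to dry. The second goes into liquid paraffin for a row-by-row scan at ×40. Then I'll knock the debris off the paper and look for reddish halos. I'll keep bloody crusts out, examine the skin after paper-only positives, and exclude on either test.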